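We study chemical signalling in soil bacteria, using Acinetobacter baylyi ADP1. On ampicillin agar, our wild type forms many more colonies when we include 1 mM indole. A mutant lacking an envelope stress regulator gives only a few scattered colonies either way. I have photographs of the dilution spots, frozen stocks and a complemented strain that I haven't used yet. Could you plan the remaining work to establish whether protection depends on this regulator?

The priority is to give each strain its own indole dose response. A mutation can move the protective concentration lower or higher, so a mutant that fails at 1 mM may respond elsewhere. Adjusting ampicillin alone would leave that possibility open. Evidence for such shifts is qualitative and mostly from Pseudomonas aeruginosa with ampicillin, so your plates must establish whether one occurs here.

1. For the wild type, mutant and complemented strain, find ampicillin doses that cause similarly sharp inhibition without indole.

2. Prepare 0, 0.1, 0.25, 0.5 and 1 mM indole agar, each with and without that strain's ampicillin dose. This makes ten plates per strain. Keep the solvent constant.

3. Spot serial dilutions and enclose each indole concentration separately, because its vapour can protect neighbouring plates. Read at a fixed time, such as 24 hours, since cells can consume small doses within hours.

4. Calculate P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], where N(a,i) is the viable count at ampicillin dose a and indole dose i. Record empty spots as detection limits, and flag concentrations where indole itself impairs growth.

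5. If the mutant remains unprotected, add 0.05 mM and, if tolerated, 2 mM indole. Also try slightly lower and higher ampicillin doses.

6. Regrow some scattered survivors without either compound and retest them. They may be stably resistant cells, which can masquerade as protection.

7. Repeat with fresh cultures and compare entire curves. Reproducible protection at any dose shows that the regulator is not strictly required. A peak in a new position suggests an altered effective dose, while a reduced peak suggests a contribution. Only a flat curve over tolerated doses, with protection restored in your complemented strain, supports a requirement within that range.

Until then, your photographs show only that protection was undetected at 1 mM under these conditions.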